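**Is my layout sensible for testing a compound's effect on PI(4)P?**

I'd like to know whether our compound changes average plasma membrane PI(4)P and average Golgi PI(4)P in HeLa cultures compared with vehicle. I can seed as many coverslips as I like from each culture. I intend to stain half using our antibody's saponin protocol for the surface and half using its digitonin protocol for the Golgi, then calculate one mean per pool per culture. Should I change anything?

A rushed analysis might read both pools from one coverslip and report that the dark one had no PI(4)P. That would be wrong, because the antibody misses the Golgi in saponin and the plasma membrane in digitonin. Your layout already avoids this by reading each pool under the conditions that show it.

Splitting samples does cost you comparisons within a cell. Had you asked whether the particular cells that lose surface signal also gain Golgi signal, I would suggest a recombinant fluorescent PI(4)P probe, with its entire warm fixation and cold saponin procedure, to see the pools together.

You want one mean per pool per culture, though, and you have plenty of coverslips. Nothing in that calculation needs both signals from the same cell.

Keep your design. Process compound and vehicle samples together within each protocol, hold the imaging settings constant, and use independent cultures as replicates. Report the surface change from the saponin set and the Golgi change from the digitonin set, each against its own vehicle control.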